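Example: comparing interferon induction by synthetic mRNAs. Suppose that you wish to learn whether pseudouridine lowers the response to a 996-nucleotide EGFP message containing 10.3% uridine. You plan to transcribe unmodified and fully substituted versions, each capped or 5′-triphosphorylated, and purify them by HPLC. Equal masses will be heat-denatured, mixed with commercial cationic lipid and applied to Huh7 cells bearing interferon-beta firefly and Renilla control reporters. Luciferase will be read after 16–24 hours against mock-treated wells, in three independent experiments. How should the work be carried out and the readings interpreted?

Huh7 cells respond to transfected RNA largely through RIG-I and have little endosomal Toll-like receptor activity. The unmodified triphosphate transcript should therefore give the strongest signal, and the four RNAs allow the effects of the cap and the base to be separated.

One risk is that unequal double-stranded by-products or incomplete capping create the differences. Small amounts of either can stimulate RIG-I, but HPLC removes most duplex material. A double-stranded RNA dot blot can confirm this, and phosphatase treatment of the capped preparations removes residual triphosphates. A second risk is that a purified message with only 10.3% uridine leaves little effect to measure. That still amounts to about 100 substituted positions, and the triphosphate pair offers the best signal range, although the capped pair may lie near background. Finally, unmodified RNA can inhibit translation and lower Renilla. This should affect both luciferases and largely cancel, but their raw values should be inspected.

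The work can proceed as planned. The RNAs should be checked for integrity, given the same cap structure where applicable, heated and snap-cooled identically, and complexed at a fixed ratio of lipid to RNA. Equal masses are effectively equal molar doses because pseudouridine is an isomer of uridine. A short dose series, lipid-only mock wells and a known RIG-I agonist will establish the responsive range, with all wells read at the same time. Firefly is divided by Renilla and expressed relative to mock, and modified RNA is compared with unmodified RNA bearing the same 5′ end.

The likeliest result is clear induction by unmodified triphosphate RNA, less with pseudouridine or a cap, and little with both. That would show that pseudouridine lowers interferon-beta promoter activation by this message in these cells. EGFP from the capped RNAs can confirm delivery, whereas uncapped RNAs will translate poorly regardless. If both capped versions match mock, that pair is simply uninformative about pseudouridine.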